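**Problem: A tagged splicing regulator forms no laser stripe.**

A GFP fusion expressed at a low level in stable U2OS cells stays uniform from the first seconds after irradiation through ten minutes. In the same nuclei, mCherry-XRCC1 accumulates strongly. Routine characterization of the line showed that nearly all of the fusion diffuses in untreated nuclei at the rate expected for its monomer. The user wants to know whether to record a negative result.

Most people would first confirm that damage occurred and then quantify the track, and that is the right course here. XRCC1 already shows that the laser worked.

A flat trace can mislead when a weakly expressed factor is mostly held in splicing complexes. Few molecules can then reach the lesion, and higher expression or inhibition of transcription or splicing may uncover recruitment. This fusion, however, already moves as a free monomer. There is little for an inhibitor to release, so those extra conditions are unnecessary.

Proceed with the ordinary measurement:

1. Subtract background from the track and whole-nucleus intensities.
2. Calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)] for each cell.
3. Repeat on undamaged regions to establish the noise, and confirm that plain GFP is not recruited.
4. Look for departures above one, indicating recruitment, or below one, indicating exclusion.

If the curve remains within the noise, report no detectable recruitment of this fusion at the laser dose and times examined.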